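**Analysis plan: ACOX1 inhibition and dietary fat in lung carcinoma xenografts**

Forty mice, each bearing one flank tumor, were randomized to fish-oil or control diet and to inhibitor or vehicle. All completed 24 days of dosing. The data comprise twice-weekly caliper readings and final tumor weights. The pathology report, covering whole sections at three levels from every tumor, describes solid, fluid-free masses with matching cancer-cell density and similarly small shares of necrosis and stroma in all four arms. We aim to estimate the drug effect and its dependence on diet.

**Choice of endpoint.** Bulk can understate efficacy when fluid, dead tissue or stroma takes the place of cancer cells in some arms, as may happen when ACOX1 is inhibited on a fish-oil diet. Here, the pathology report shows similar composition throughout. A gram of tumor represents about the same amount of cancer in each arm, so final weight will be the primary endpoint, supported by caliper volume.

**Procedure**

1. An analyst working with coded groups will check identifiers, units and unusual values against the original records. Only documented measurement errors will justify exclusion.
2. Volume will be calculated as length × width² / 2, taking width as the shorter diameter. Starting volumes will be summarized by arm.
3. Every final weight will be plotted, with the geometric mean for its arm.
4. Log weight will be modeled with terms for diet, drug and their interaction, adjusting for log starting volume. Cage will enter as a random effect because cage mates share food.
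5. The drug-to-vehicle ratio will be estimated within each diet by exponentiating the relevant contrast. Each ratio will carry a 95% confidence interval, and percentage reduction will be calculated as 100 × (1 − ratio).
6. Dependence on diet will be assessed through the interaction term at a two-sided level of 0.05. Significance on just one diet will not by itself establish a difference between diets.
7. Growth curves will be compared using a mixed model of log volume, with time, diet, drug and their interactions, allowing each mouse its own intercept and slope.
8. Residuals will be inspected for unequal variance and influential animals, and any sensitivity analysis will be labeled as such.

**Interpretation.** Lower weight under treatment will be read as reduced cancer burden. A ratio near one with a narrow interval will be read as little or no efficacy at this dose.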